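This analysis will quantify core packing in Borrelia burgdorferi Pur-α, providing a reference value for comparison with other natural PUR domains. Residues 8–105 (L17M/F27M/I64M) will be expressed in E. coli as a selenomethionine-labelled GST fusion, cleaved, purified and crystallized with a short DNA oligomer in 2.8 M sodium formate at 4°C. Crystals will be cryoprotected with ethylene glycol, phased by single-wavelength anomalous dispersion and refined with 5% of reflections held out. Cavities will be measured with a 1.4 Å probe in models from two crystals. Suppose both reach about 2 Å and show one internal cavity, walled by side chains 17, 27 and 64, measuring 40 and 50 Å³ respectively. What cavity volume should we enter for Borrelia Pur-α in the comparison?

Agreement between two crystals would show that the cavity is reproducible, but both contain the same engineered protein. Methionine substitutions for phasing usually preserve the overall fold. Here, however, we are measuring local packing, and the walls of the only cavity are the three residues we changed.

Replacing phenylalanine 27 removes roughly 20–30 Å³ of side chain, a large share of the measured space. Leucine and isoleucine are close to selenomethionine in volume, but their branched shapes pack differently. Since a cavity registers only where the 1.4 Å probe fits, these changes could open a measurable void in a core that normally has none. Modelling the native side chains back in would suggest whether they fill it, but would not establish how the neighbours adjust.

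We should therefore crystallize the wild-type sequence, solve it by molecular replacement with this model and repeat the measurement. The 45 Å³ average can be reported only for the selenomethionine triple mutant. No value should be entered for natural Borrelia Pur-α until the wild type is measured.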